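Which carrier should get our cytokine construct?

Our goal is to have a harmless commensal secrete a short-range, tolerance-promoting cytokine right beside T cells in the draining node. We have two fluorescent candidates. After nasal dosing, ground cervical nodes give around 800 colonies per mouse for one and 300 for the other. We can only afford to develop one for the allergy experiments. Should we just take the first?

Hold off, because your choice depends on which strain reaches T cells, and those totals cannot rank that. Bacteria stuck on the capsule or in attached lymphatics can produce hundreds to a thousand colonies with almost none inside. That estimate is thinly supported and may differ between species, but either candidate could be secreting in the wrong place.

Dose another cohort with each strain and sample on the day you need secretion. Culture nodes from some animals, and fix the rest untrimmed. Take longitudinal sections through several levels, stain with CD3, B220 and DAPI, and tile their full area, borders included. Include a nonfluorescent strain as a signal control. Record whether every intact bacterium lies in adjacent tissue, the capsule or subcapsular sinus, a B-cell zone or a T-cell zone. At your loads, a single section could easily be empty, so be ready to cut through whole nodes.

Compare T-cell zone counts per animal, allowing for the fraction of tissue imaged. Favor the strain that is consistently there and also grows in culture. If both stay peripheral, neither has yet shown the delivery your design needs.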